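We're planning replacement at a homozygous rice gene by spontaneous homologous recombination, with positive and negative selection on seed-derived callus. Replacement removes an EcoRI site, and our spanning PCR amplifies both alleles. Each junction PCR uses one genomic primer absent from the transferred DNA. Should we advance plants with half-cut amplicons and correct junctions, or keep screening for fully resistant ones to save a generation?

Your screen resembles one in which bands of the right size can have the wrong origin. In nuclease-driven experiments, a donor sharing the target's promoter can recreate the junction and insert elsewhere. Fully resistant plants are then better candidates, probably because losing both sites reveals strong cutting.

That preference depends on an induced break, and you aren't making one. Spontaneous targeting is rare and ordinarily changes a single allele, so a half-cut amplicon is just what success should give. Nor can your donor build those junctions alone, since it lacks the genomic primer sites. Waiting for complete resistance would mean passing over good plants for an exceedingly rare double event.

Advance the half-cut plants with correct junctions, self them, and recover and confirm homozygotes in the ordinary way.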